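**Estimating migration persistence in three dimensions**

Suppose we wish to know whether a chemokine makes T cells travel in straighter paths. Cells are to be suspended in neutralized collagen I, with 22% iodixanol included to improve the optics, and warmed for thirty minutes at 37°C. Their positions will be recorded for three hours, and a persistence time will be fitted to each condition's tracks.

Iodixanol inhibits collagen gelation at concentrations as low as 3%. This is known for cell-free bovine collagen I at 4 mg/mL under the usual half-hour warming, and other preparations should be presumed susceptible. Cells drifting in unset collagen can trace straight paths that a fit would mistake for persistent crawling.

The most promising remedy is to form the network first. Neutralize on ice at 1x salt, add cells in ordinary medium, cast 1 mm deep, and incubate at 37°C for 30–60 minutes, until set. Cover with isotonic medium containing about 22% w/v iodixanol, adjusted to an index of 1.37–1.375. Renew it two or three times, allow roughly an hour, and image in the same solution. Covalent crosslinking serves when iodixanol is needed during setting, although it changes the matrix being studied.

Because soaking might alter fibrils, a treated spare must tolerate tilting as well as an untreated gel for all three hours. Collect tracks for fitting once it does and the cells remain viable and normally shaped.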